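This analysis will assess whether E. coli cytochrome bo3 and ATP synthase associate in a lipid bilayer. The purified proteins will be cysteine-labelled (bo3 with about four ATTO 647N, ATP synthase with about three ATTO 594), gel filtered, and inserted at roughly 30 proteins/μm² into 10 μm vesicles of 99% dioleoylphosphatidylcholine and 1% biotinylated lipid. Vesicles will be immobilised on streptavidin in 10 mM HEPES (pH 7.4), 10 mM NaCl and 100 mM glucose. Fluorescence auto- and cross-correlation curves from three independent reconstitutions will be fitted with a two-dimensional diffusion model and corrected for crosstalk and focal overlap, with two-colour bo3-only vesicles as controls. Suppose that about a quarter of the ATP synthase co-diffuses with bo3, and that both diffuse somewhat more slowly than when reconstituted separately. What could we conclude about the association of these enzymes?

Let's start with what cross-correlation tells us: two colours cross the focus together. With crosstalk and overlap corrected, a quarter is a substantial signal, and slower diffusion fits larger objects. Could crowding alone do this? At 30 proteins/μm², we have roughly 180 nm between neighbours and well under 1% of the membrane covered. Independent molecules sharing a focus don't cross-correlate, so we can set that aside.

Now let's draw what is actually in the membrane. Each bo3 carries about four copies of ATTO 647N, a hydrophobic, positively charged dye prone to sticking to proteins and lipids. ATP synthase offers it hydrophobic and acidic surfaces, while our low salt screens charges weakly and the bilayer has almost no anionic lipid to compete. How strong would this glue need to be? Both proteins are confined to a plane and collide repeatedly, and several weak contacts can act together. A few kT would shift the binding constant roughly tenfold or more, enough to turn a few percent bound into a quarter. The label could therefore plausibly account for most of our signal, and those complexes would diffuse more slowly too.

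Does our bo3-only control exclude this? A negative result argues against dye-dye sticking and bo3 self-aggregation. But those vesicles contain no ATP synthase, so they cannot reveal dye binding to that protein. Gel filtration only removes free dye, and each reconstitution repeats the same labelling chemistry.

So we can conclude that the labelled enzymes associate in this bilayer, but we cannot conclude that the unmodified enzymes do. We should replace ATTO 647N with a more hydrophilic dye, such as Alexa Fluor 647, and also try about one label per protein, keeping the lipids and protein density fixed. If co-diffusion and slowing fade, the label was driving them. If both persist, we have good evidence of an intrinsic association under these conditions.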